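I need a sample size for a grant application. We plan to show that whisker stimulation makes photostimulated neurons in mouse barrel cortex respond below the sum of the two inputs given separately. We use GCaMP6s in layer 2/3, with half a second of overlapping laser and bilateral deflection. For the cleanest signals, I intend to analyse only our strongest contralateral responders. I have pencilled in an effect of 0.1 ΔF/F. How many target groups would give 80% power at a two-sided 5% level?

Each combined response arises from optical drive, sensory excitation and the inhibition that touch recruits in the surrounding circuit. In strongly driven, contralateral-preferring neurons, the outcome is approximately additive. Your chosen cells therefore have an expected effect near zero, and collecting more of them will not deliver the power you want. The 0.1 deficit is expected in untuned and ipsilateral-preferring neurons.

Make those neurons your primary test, and keep the strong responders as a comparison predicted to reach their sum. Assign classes using separate mapping trials. For each group, compute D = P + S − C from the photostimulation, sensory and combined means.

The required number of independent groups is roughly n = 7.85 × (SD/D)² + 2. Assuming an SD of 0.1, you need about ten groups for D = 0.1 and about 34 for D = 0.05. Budget towards the larger figure, because these planning values are thinly supported and groups from one mouse may be correlated. Update both inputs from a pilot, and power any direct test between classes separately.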